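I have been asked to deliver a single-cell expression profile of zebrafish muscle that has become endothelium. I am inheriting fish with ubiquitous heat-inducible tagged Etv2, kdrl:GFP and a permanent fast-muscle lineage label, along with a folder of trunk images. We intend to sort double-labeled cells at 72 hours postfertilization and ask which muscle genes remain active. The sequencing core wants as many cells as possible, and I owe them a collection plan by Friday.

Whether I have anything to sort depends mainly on the number of shocks. My instinct is to keep boosting Etv2, but embryos normally use it only briefly. I should expect plenty of ectopic GFP after one shock and practically none after four at 12-hour intervals, even though kdrl is a direct target. I will work through a pilot before booking the sorter.

1. I will confirm that native etv2 rises and then falls, and make one 30-minute shock at 38.5°C my default.

2. I will vary the age at that shock around the expected window of 22 to 30 hours. Later heating recruits no additional fibers and may still cause harm.

3. I will time factor clearance and GFP onset. The protein should peak near 3 hours and fade around 8, as GFP appears. The transcript lasts longer, so twice-daily shocks amount to nearly sustained exposure.

4. I will make the deciding comparison of one, two and four shocks, all starting at 24 hours and imaged at 72, beside equally heated siblings lacking inducible Etv2. I will also try continuous induction with and without withdrawal, scoring early and mature markers. Human cultures can convert under days of ETV2, so brief exposure is no universal rule.

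5. I will examine native vessels and look for edema, remembering that even one pulse may kill sprouts. Where signal disappears, cell tracking, apoptosis staining and later imaging will help distinguish death from slow differentiation.

6. I will verify conversion through the lineage label and perfusion. Roughly a quarter of fibers may turn green, but only a few in a hundred will join working vessels. Survival and maturation require VEGF signaling, and fading cells may be reverting or dying, so fading does not justify another shock.

The evidence on repetition is qualitative and covers one factor at one spacing, so my pilot will settle the schedule. If I need more cells, I will set up more crosses.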